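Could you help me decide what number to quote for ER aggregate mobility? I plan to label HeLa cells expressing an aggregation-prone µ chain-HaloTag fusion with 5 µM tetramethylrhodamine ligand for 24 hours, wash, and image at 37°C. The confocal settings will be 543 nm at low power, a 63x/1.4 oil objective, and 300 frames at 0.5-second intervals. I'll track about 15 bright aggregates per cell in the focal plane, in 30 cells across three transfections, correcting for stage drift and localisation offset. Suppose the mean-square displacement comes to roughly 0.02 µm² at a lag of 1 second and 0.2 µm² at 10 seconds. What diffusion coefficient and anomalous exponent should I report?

I picture an aggregate accumulating covalently labelled protein for a day, being washed, then spending 150 seconds under weak green light at 37°C. In buffered medium, it should still be in a warm, living ER throughout the recording.

Could bleaching spoil its track? A bright aggregate carries many fairly photostable dyes, and fading mainly worsens localisation without shifting its centre. A rough localisation error of 30 nm adds 0.0036 µm² to the mean-square displacement. Even halving the brightness would only about double that, and the offset correction removes most of it. Against 0.02 µm² at one second, the remainder is small, so fading would have to be severe to matter, which seems unlikely here.

The displacement squared rises tenfold over a tenfold lag, giving an exponent of log(10)/log(10) = 1. For tracking in a plane, MSD = 4Dt, and both points give the same coefficient.

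I would report D ≈ 0.005 µm²/s and α ≈ 1.0, described as the effective two-dimensional diffusion of bright aggregates over lags of 1 to 10 seconds at 37°C.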